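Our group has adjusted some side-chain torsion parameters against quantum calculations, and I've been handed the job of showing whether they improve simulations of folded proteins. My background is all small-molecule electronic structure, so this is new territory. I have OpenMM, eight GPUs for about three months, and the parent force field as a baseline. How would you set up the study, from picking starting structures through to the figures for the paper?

Use many proteins, because variation between them can exceed the force-field effect. Start from high-resolution structures of ubiquitin, GB3, BPTI and hen lysozyme, plus about 25 diverse, ligand-free monomers, checking protonation and disulfides. Score against side-chain NMR data excluded from fitting.

Run both force fields identically, using the parent's water model and cutoffs, PME, experimental temperatures and 4 fs steps with hydrogen mass repartitioning. Per protein and force field, use five independent 2 µs runs for those four and three 500 ns runs for the rest. That 155 µs should fit. Pilot ubiquitin first, and extend runs if rotamer populations disagree.

Make χ1 scalar couplings your primary metric, supported by residual dipolar couplings, methyl order parameters and NOEs. These are ensemble averages, so pool replicates before scoring. Check outliers for misassignments, and backbone stability, hydrogen bonds and compactness for trade-offs. Fit a mixed-effects model (force field fixed, protein random), then refit omitting each protein.

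Plot the quantum torsion fits, calculated against measured couplings, rotamer populations and error changes by protein and residue type, bootstrapping over proteins. Unmodified residue types should get no worse.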